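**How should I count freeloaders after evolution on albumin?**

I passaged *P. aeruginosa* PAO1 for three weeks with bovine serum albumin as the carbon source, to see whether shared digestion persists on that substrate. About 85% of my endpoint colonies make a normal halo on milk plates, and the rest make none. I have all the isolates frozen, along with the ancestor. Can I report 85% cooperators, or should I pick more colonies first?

Test every isolate for growth on N-acetyl-L-glutamate (NAG) as sole nitrogen source, especially those with halos. Milk mainly reports LasB. On casein, rpoS mutants keep their halos while exploiting a secreted aminopeptidase, and can make up a quarter of a population. Picking more colonies won't reveal them.

1. Replicate fresh colonies at 37°C, with wild-type, lasR and rpoS controls, onto these plates:
   - Use quarter-strength LB with 4% skim milk, read at 18 hours.
   - Use M9 with 0.1% adenosine as sole carbon source, read at 48 hours.
   - Use ammonium-free M9 with 0.5% sodium pyruvate and 0.5% NAG, read at 24 hours.
2. Classify provisionally, treating marginal growth as negative. Cooperators pass all three. Halo-positive, NAG-negative isolates are rpoS-type, regardless of adenosine. Those passing only NAG are lasR-type, and those failing everything are doubly deficient. Those failing only adenosine are intermediates. Retest other patterns.
3. Add the rpoS-type, lasR-type and doubly deficient fractions for total cheaters. List intermediates separately.
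4. Grow doubtful isolates and some positives in liquid NAG for 18 hours from OD600 0.05, because partial mutants can pass on agar. Expect about 1.3 for wild type and under 0.1 for nulls.
5. Grow representatives of each class, cooperators included, alone for 24 hours on casein and on albumin. Calculate m = ln(final CFU/initial CFU)/time.
6. Compete marked representatives against a cooperator at 1:99 for 24 hours. Cheating means poor growth alone together with w = m(isolate)/m(cooperator) above 1 in mixture.
7. Sequence rpoS, lasR and psdR in a subset. Match competitors for psdR, since these nonsocial mutations improve peptide uptake and can fix within days.

The evidence is limited to casein-grown PAO1 from one laboratory, and why NAG works is unknown. Steps 5 and 6 will tell you whether the calls hold on albumin.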